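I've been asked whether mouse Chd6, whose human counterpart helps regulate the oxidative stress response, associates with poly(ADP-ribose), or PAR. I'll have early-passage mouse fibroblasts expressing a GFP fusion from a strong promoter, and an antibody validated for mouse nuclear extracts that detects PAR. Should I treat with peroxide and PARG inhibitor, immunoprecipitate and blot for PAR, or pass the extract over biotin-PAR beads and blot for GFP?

Detection in a new species is the obvious concern, but the antibody's validation covers that.

What bothers me is that the first route relies on cells to manufacture a ligand while I flood them with a protein that may govern its manufacture. If such a bait turns production down, it comes out empty however well it binds.

Excess CHD6 does this in human cells, strongly reducing peroxide-induced PAR, probably by altering antioxidant defenses. Blocking PARG only slows the removal of polymer, so it can't compensate. In mouse fibroblasts this is just a suspicion, but if it holds, I'd report no association from a tube containing almost nothing to associate with.

So I favour the beads, and one blot should tell me whether I need them. I'll compare total PAR in fusion and GFP-only cells given 5 µM PARG inhibitor, with and without 1 mM peroxide for an hour. Preserved induction would leave immunoprecipitation open. If it collapses, I'll load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with free biotin, and rotate 5 µL of packed beads with 2 mg of untreated-cell extract for two hours at 4°C. After washing, I'll blot for GFP, with biotin-only beads and GFP alone as negative controls and GFP-CHD4 as the known binder.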